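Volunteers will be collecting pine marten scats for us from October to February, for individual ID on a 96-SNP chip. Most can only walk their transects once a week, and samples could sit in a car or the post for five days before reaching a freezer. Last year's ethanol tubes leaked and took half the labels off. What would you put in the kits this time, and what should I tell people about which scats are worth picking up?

I'd switch to swabs in lysis buffer, which keeps DNA stable for five days unfrozen and won't strip labels as ethanol does. For each sample, pack gloves, a flocked swab and a 2 ml O-ring screw-cap tube holding 1 ml of Longmire's buffer, bagged with absorbent paper. Use freezer-grade barcodes, plus a pencilled card for ID, date, location and freshness.

Have volunteers moisten the swab, roll it over the scat's surface, where the marten's cells are, and snap it into the tube. The buffer may cloud in the cold but clears in a warm pocket. As a backup, or if your lab prefers solid material, include a disposable stick and a pot with about 20 g of silica gel for a 1 to 2 cm piece.

Ask for moist, glossy, intact scats that still smell musky, including fresh-looking frozen ones. Skip anything mouldy, crumbling or rain-washed. Clearing scats on every walk means the next finds are under a week old, and choosing a dry morning helps. Take fresh scats of doubtful species too, since even experts confuse marten and fox.

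Post early in the week, and screen extracts with a marten-specific nuclear qPCR before genotyping the good ones in duplicate. Run the first 20 to 30 swab and silica pairs in October, while there's time to change method.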